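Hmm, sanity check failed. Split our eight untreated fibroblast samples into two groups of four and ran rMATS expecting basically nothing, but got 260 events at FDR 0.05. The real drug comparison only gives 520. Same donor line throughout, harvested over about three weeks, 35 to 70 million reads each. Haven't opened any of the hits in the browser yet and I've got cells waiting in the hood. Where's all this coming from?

Most likely it's ordinary culture variation that rMATS is calling significant. By default it tests for an inclusion difference of just 0.01 percentage points, and it tends to be overconfident with few replicates, so a few hundred null hits isn't unusual. That doesn't mean half your drug hits are false.

See to your cells, noting their confluence and passage. Afterwards, filter both comparisons to at least 20 junction reads per sample and an inclusion difference of at least 10 percentage points, which also removes noisy calls from the shallower libraries. If the null list collapses and the drug list holds up, carry on.

If many survive, suspect harvest batch next, since confluence, passage and time since feeding can all drift over three weeks. Run a PCA on inclusion values, labelled by date, and try several other splits. Hits that peak when early and late harvests are separated point to batch. Hits that follow one sample point to an outlier, so check its RNA quality and gene-body coverage before dropping it.

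For a batch effect, include harvest date in a DEXSeq or edgeR diffSplice model. If drug and control were harvested on different days, or the drug list looks no stronger than the null splits, repeat with three or four treated and vehicle pairs, each pair plated and harvested together.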